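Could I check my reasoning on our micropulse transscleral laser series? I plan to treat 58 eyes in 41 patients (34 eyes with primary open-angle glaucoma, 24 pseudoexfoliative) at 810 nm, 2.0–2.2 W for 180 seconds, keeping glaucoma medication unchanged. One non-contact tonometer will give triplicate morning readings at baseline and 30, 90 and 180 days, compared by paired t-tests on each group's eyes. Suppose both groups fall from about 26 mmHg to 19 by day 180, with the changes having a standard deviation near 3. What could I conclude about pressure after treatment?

Your 58 eyes come from 41 people, so 17 patients contribute both eyes, and the t-tests will treat those correlated eyes as independent. That understates the uncertainty, but a 7 mmHg fall with a standard deviation of 3 gives t values of about 14 and 11. Even if every eye in a group had a perfectly correlated partner, these would only drop to about 10 and 8. A mixed model with patient as a random effect will give better intervals and the same answer.

Regression to the mean also deserves thought, because eyes tend to be chosen for laser when their pressure is high, and triplicates at one visit do not remove day-to-day variation. As a rough estimate, it might contribute 1–2 mmHg, which matters for the size of the treatment effect but is unlikely to explain 7. A baseline taken separately from the qualifying visit would reduce it.

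You could conclude that mean morning pressure was clearly lower at six months in both groups, by about 7 mmHg or 27%, on unchanged medication. The 95% interval would be roughly 5–9 mmHg even allowing generously for paired eyes. The laser is the likeliest cause of most of that fall, although an uncontrolled series cannot fix its exact share.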